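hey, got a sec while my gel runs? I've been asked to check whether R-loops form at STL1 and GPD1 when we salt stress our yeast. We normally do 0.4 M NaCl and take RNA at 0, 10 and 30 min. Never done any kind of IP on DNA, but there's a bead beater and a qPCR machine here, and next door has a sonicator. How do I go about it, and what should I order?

Sure, I'd use R-ChIP, where you crosslink cells and pull down tagged RNase H1, which binds hybrids. The usual assay, DRIP (S9.6 antibody on purified DNA), can miss hybrids at rapidly induced genes even when its positive control works, probably because they don't survive extraction. Whether that happens with salt is uncertain.

Get a tet-off FLAG-tagged yeast RNH1 plasmid and empty vector. Order anti-FLAG agarose, doxycycline, formaldehyde, glycine, protease inhibitors, ChIP buffers, proteinase K and cleanup columns.

- Grow both strains in 5 µg/ml doxycycline, withdrawing it 16 hours before harvest.
- Take 20 OD units of mid-log culture per time point. Add a 5 minute sample because the response is fast, and collect RNA alongside.
- Before pelleting, fix with 1% formaldehyde for 10 minutes. Quench with 0.27 M glycine and wash cold.
- Bead-beat in 1 ml lysis buffer, sonicate next door to 200 to 500 bp and spin out debris.
- Save 2% as input. Incubate the rest with 25 µl anti-FLAG agarose overnight at 4°C, then wash with lysis, high-salt, LiCl and TE buffers.
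- Elute in Tris-EDTA with 1% SDS for 10 minutes at 65°C. Treat eluates and inputs with proteinase K in 250 mM NaCl (one hour at 42°C, 30 minutes at 65°C) and purify.
- Run qPCR for both gene bodies and a silent intergenic region.

You're looking for percent input that rises with salt and exceeds both the silent region and the salt-treated empty vector, since highly transcribed genes give spurious ChIP signal. Binding is indirect evidence and excess RNase H1 can remove hybrids, so check whether the signal strengthens in a hybrid-accumulating THO mutant such as mft1Δ. Try just 0 and 10 minutes first, then do the full course in triplicate.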